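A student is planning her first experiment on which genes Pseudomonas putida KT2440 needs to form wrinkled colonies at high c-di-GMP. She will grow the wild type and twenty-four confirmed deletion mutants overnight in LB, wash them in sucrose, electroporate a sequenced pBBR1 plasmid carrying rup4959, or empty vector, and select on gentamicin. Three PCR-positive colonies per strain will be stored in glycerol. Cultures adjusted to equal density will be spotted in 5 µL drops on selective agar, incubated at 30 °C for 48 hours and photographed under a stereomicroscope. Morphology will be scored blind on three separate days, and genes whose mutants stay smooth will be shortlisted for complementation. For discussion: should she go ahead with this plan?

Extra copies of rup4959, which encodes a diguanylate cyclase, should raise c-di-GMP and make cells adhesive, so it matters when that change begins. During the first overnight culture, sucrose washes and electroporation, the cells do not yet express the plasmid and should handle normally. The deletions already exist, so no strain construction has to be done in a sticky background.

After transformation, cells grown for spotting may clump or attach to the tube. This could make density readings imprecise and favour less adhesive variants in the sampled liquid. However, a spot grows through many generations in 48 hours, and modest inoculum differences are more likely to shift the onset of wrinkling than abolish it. A damaged cyclase gene could abolish it, though, while leaving the clone resistant and PCR-positive. Three transformants protect her if damage is rare, but does anything establish that? The plasmid is sequenced only before it enters the cells. Reasoning goes no further here, and the rest comes from what has been observed experimentally. Electroporation can rearrange pBBR1 plasmids carrying rup4959, a problem not seen with conjugation. Support is limited, with no established rate or mechanism, so she cannot count on it affecting only an odd clone. The resulting smooth colonies would look just like the hits she wants, sending her into complementation of the wrong genes.

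She should switch to triparental mating for the construct and empty vector, examining at least fifty exconjugants per strain after 48 hours before choosing clones to freeze. For strains that stay smooth, sequencing the whole recovered plasmid will reveal any rearrangement before the gene reaches her shortlist.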